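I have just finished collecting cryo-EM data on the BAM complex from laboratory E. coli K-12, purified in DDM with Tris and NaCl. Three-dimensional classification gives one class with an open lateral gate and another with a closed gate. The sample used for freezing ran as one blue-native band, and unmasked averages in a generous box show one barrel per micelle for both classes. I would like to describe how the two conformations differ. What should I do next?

Refine the two classes separately, each with independent half-maps. An open gate is suspect when a second complex packs against its edge strands in detergent, which would justify trying a fresh purification with 200 mM arginine from extraction through affinity elution. Your gel and unmasked averages show isolated complexes, so the existing sample is suitable. Check local resolution at each gate, build only the supported residues, and superpose the models on the unchanged part of the barrel. Report the displacements as differences between two conformations in DDM.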